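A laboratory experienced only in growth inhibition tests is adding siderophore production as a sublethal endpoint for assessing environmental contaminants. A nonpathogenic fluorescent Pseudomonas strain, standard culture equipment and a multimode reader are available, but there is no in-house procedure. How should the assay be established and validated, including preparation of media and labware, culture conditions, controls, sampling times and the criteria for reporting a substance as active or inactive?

Measure pyoverdine fluorescence alongside growth in an iron-poor medium. A standard succinate medium contains, per litre, 6 g K2HPO4, 3 g KH2PO4, 1 g ammonium sulfate, 0.2 g magnesium sulfate heptahydrate and 4 g succinic acid, at pH 7.0. Use ultrapure water and new plastic or acid-washed glass. For metals, substitute a MOPS-buffered, low-phosphate medium to limit precipitation.

Inoculate washed, iron-starved cells at OD600 0.01 into black, clear-bottomed plates (200 µL per well) and shake at 28 °C. Read OD600 and fluorescence (excitation 400 nm, emission 460 nm) hourly for 48 hours initially, then fix an endpoint in late exponential growth.

Test eight concentrations in triplicate, with solvent controls, cell-free blanks and 50 µM ferric chloride as the suppression control. Also add each substance to cell-free culture supernatant, because quenching, notably by copper, mimics inhibition.

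Validate over three independent days, aiming for control variation below 15%, Z′ above 0.5 and iron EC50 values within twofold.

Plates can hide inhibition, possibly because poor aeration already limits pyoverdine production. To check for this in your strain, retest negatives at the highest soluble, noninhibitory concentration in triplicate flasks (5 mL in 50 mL, 180 rpm) with their own solvent controls, matching medium and growth phase. Run flask dose responses for any that respond.

As starting criteria, report a substance as active if fluorescence per OD changes reproducibly and dose-dependently in either format by more than 20% and three control standard deviations, with growth at least 80% of control and optical interference excluded. Confirm with the chrome azurol S assay. Report inactivity only for the formats tested and up to the highest soluble, noninhibitory concentration, and classify effects accompanied by toxicity or interference as inconclusive.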